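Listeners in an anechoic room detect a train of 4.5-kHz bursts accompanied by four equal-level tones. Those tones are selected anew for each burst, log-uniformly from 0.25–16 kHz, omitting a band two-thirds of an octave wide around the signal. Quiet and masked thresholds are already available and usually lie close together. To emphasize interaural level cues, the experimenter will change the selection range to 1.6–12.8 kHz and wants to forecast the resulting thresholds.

Thresholds in sparse random maskers depend heavily on whether the signal is heard as a separate object. Accordingly, write the shift as ΔT = D + S, with D representing density and S the additional cost of poorer segregation.

With count and level fixed, energy per octave varies inversely with available width. Subtracting the omitted band gives D = 10 log10(5.33/2.33), or 3.6 dB.

Stopping there assumes S is zero. Yet three octaves of tones surrounding a signal can mask it as strongly as tones inside the omitted band. Plan on ΔT near 20 dB, mostly from S.

For an individual forecast, measure threshold E with tones within a third of an octave of 4.5 kHz, preserving count, level and timing. Then the narrow, co-located threshold is approximately E, and ΔT ≈ E − T(broad). It follows that the best listeners worsen most and the group converges. Spatial release needs a fresh co-located baseline too.

Support for the 20 dB figure is thin, so verify it by interleaving the ranges within listeners.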